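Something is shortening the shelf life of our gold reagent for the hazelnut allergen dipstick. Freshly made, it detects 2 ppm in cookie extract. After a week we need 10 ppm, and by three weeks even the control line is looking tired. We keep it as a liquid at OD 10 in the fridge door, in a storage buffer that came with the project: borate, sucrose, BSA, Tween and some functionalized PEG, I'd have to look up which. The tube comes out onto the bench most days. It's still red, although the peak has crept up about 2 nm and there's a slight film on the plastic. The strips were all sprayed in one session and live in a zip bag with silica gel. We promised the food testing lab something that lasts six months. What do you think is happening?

My best bet is that the functionalized PEG is a thiol, which can slowly displace adsorbed antibody from gold. The particles would stay red while both lines fade. Look it up today, since SH, mercapto, disulfide or lipoic on the label would fit. Some conjugates tolerate thiols well, so confirm it with the split batch below.

1. If it is sulfur-bearing, make fresh conjugate and store it in the same buffer without that PEG. The old batch is unlikely to recover.
2. The conjugate may be deteriorating through repeated warming, microbial growth or mild aggregation, which could explain the film and peak shift. Filter the buffer, add 0.05% azide, and keep low-binding aliquots at the back of the fridge.
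3. The strips may be getting damp, since zip bags leak moisture. Heat-seal them in foil with fresh desiccant.

The quickest check is to run fresh and old conjugate at equal OD on your stored strips. If fresh still detects 2 ppm, the strips are fine. Then split a fresh batch into buffer with and without the PEG, leave both undisturbed in the fridge, and test after a week alongside a PEG-free tube handled as usual.

For six months, I'd dry the conjugate onto glass fiber pads with 5 to 10% sucrose or trehalose and pack in foil. If activity still falls, try covalent coupling to carboxyl-PEG gold or through a sulfur-terminated PEG linker, since both hold antibody more firmly than adsorption. A month at 37 °C gives an early indication, but tell the lab the shelf life is provisional until real-time samples confirm it.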